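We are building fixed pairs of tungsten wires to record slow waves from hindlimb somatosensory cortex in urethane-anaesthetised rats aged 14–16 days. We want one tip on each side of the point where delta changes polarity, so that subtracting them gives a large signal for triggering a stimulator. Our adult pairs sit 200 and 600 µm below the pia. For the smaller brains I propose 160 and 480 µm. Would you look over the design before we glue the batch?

Both of your proposed tips lie above the reversal for pups this age. The adult pair straddles a sign change near 400 µm, but at days 14–16 that change is at roughly 750–900 µm, in layers IV–V. Your wires would see the same polarity, and subtraction would cancel part of the wave. Shortening them takes you further from the target.

The layers are about as thick as in adults. What differs is that upper- and middle-layer excitatory currents add little to the pups' delta, which I suspect reflects middle-layer pathways that have yet to mature.

Borrow a linear probe that covers the whole cortex and record two or three pups under your anaesthetic protocol, against a neck wire. Find where the dominant delta waves change sign, measuring from the pia and looking first around 750–900 µm. Confirm the layer from a dye track, adjusted for shrinkage. Expect a gradual, sometimes faint transition, so choose depths with clearly opposite polarities on either side. Leave the batch unglued, and cut the wires to those depths.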